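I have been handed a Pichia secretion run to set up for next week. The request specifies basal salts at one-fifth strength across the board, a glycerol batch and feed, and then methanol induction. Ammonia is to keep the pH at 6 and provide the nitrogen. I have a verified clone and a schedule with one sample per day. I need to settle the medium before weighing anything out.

I will put in about 5 g/L ammonium chloride at the start, ahead of the pH adjustment. With a fifth of the phosphoric acid, titration leaves me only a fifth of the usual ammonium. I cannot count on the ammonia pump to keep that topped up, since it responds only to acidity. Unsupplemented, the culture could turn proteolytic and lose every bit of product before my next daily sample. The evidence is informal, so I will follow ammonium and band integrity every few hours, with the salt already in.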